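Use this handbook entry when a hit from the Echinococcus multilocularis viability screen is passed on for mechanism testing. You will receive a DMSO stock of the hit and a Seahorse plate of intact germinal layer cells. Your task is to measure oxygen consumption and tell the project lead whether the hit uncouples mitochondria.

1. Test rotenone plus antimycin A against vehicle, and verify the stocks on mammalian cells. Germinal layer cells can be insensitive to both while remaining responsive to uncouplers, but the evidence comes from a single laboratory.
2. If the parasite rate holds steady, skip this injection and disable the non-mitochondrial subtraction, because it would erase real respiration. Keep the correction if the rate falls to a clear plateau.
3. Add oligomycin to 1.5 µM, then inject hit, FCCP or matched DMSO into separate wells. Titrate hit and FCCP independently, because their best doses may differ.
4. Score that injection as **(next reading − preceding reading) / preceding reading**, which needs no estimate of the mitochondrial share. Check that the preceding reading is well above cell-free background, since small denominators magnify noise.
5. Run at least three independent experiments with both controls, because preparations vary.
6. Treat cells for one hour, stain with 0.1 µM TMRE for 30 minutes, wash, and measure fluorescence per aggregate area. A true uncoupler should lower membrane potential as well as raise oxygen consumption.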